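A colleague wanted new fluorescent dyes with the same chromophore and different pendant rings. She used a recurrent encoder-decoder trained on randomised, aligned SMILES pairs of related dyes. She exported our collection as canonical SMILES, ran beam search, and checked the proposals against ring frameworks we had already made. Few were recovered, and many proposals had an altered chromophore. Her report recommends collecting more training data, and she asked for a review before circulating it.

The training pairs were aligned, which means source and target often began with identical tokens. A decoder working left to right probably learns to reproduce the beginning and make its changes further along. Canonical exports often begin in a pendant group, so her run may have preserved the decoration and exposed the chromophore. Before collecting data, she should rerun with the chromophore written first.

She should express it as a substructure query and locate it in every dye. Next, she should permute the atoms many times with RDKit's RenumberAtoms, writing each version with canonical=False. Comparing the matched atoms in each renumbered molecule with _smilesAtomOutputOrder shows which strings open with the chromophore. This selection matters most, because a string merely rooted there can stray into a pendant ring almost immediately. Where branches always intervene, she should take the version that finishes the chromophore earliest. One string per dye will do, as using several is untested.

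Since she runs the decoder herself, she can feed it the opening chromophore tokens as though it had produced them. This requires no retraining and should add a smaller gain. The prefix must neither fix a pendant group nor shut an attachment site, and she should omit it if chromophore changes become acceptable.

For generation, she should begin with multinomial sampling at temperature 1.2, dropping partial strings that cannot become valid. About 5,000 outputs per dye is a reasonable start, and more may still help.

Each dye's recall is the number of distinct known Bemis–Murcko scaffolds recovered divided by the number known, with its own removed from both counts. She should report the mean and, separately, pooled recovery.

The approach has little validation and its mechanism is inferred. A few dyes run with canonical, randomly rooted, chromophore-first and forced-prefix inputs, under sampling and beam search at full budget, will show whether retention and recall both improve.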